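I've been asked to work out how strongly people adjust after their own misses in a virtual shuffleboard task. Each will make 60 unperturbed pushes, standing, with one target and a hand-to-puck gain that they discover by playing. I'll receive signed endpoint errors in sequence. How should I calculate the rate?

This record has stages, and one number for several processes can hide the one I want. I remember that a single bacterial growth rate can conceal toxicity, because opposing changes cancel within it and later phases respond differently.

My first stage is learning the gain. Those misses will be big and mostly on one side, so they would dominate a regression and make correction look weak.

I therefore need each player's steady state. I'll start from the last ten pushes, widen backward one push at a time, and keep whichever window pins down the robust mean error with the narrowest 95% interval. If its plot is flat near zero, I'll robustly regress error change on current error there, with an intercept. Minus that slope is my rate.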